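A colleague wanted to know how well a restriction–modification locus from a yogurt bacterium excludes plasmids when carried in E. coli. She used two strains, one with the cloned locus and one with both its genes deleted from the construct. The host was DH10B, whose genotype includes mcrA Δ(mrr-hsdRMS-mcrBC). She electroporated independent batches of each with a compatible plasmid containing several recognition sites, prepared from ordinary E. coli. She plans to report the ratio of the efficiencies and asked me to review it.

Her comparison is sound. Removing both genes becomes a problem when loss of the methyltransferase releases a silenced methylation-dependent nuclease. That enzyme can attack methylated incoming plasmid, so the deletion strain gains a new barrier as it loses the old one, and the ratio understates restriction. In an uncharacterized isolate, I would ask for an endonuclease-only mutant, several DNA sources and a test with the methyltransferase restored.

Here the genotype settles the matter. DH10B lacks functional McrA, McrBC and Mrr, the methylation-dependent restriction systems of E. coli K-12. A change in methylation cannot switch on enzymes that the host can no longer make, so those extra strains and preparations are unnecessary.

She should go ahead and divide transformants per microgram in the deletion strain by transformants per microgram in the strain with the intact locus. For the interval, she should take the logarithm of each batch's efficiency, calculate confidence limits for the difference between strain means, and convert back. The result is the fold restriction of this plasmid in this host.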